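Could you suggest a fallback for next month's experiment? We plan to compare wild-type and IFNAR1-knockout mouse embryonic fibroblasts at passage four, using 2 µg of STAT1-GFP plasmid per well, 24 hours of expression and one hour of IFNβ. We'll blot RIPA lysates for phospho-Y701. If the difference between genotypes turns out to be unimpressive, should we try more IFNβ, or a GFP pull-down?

Before either, consider how much of your readout protein the cells will be making. When a substrate is far more plentiful than normal, it can become phosphorylated without the receptor that ordinarily controls it. Poor contrast can therefore mean that the negative sample is too bright.

In your case, STAT1-GFP could give a band in both genotypes, making the wild-type response look feeble and the knockout look partly competent. Extra IFNβ wouldn't lower that background, and a pull-down would bring it along, since it is on the tagged protein.

Overexpression alone can put phosphate on STAT1 Y701, even without IFNAR1, so don't count on blank knockout lanes or assume that DNA-induced interferon explains a resting band. It happens in some labs' systems and not in others, and the reason is unknown.

Include untreated wells of both genotypes from the start, along with untransfected and GFP-only controls. If untreated knockouts show a tagged phospho-band, try a descending plasmid series, perhaps 2, 0.5 and 0.1 µg, aiming for endogenous levels. This remedy is sensible but untested, so look for a dose at which the knockout is faint and the wild type clearly responds. If there is none, measure endogenous STAT1 in untransfected cells.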